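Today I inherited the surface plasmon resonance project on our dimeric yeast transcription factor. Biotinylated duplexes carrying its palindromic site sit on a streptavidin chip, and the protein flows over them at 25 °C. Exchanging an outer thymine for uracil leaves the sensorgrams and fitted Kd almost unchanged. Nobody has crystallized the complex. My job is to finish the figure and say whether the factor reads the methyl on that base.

What does the chip actually tell me? It reports how much protein binds, but says little about local DNA shape. If removing the methyl lets the factor distort the DNA and pick up energy elsewhere, I could get these curves even though the native complex uses the methyl. I need a second way to test that group, and a look at the complexes themselves.

First, I will order T:A, U:A, C:G and 5-methyl-C:G versions, about 60 base pairs long so that I can also footprint them. I will alter only one half-site and keep the other as an internal control.

Second, I will measure all four affinities in replicate. The cytosine pair matters most, since its members also differ by just that methyl.

Third, I will calculate RT ln[Kd(U)/Kd(T)] and RT ln[Kd(C)/Kd(5-methyl-C)], using 0.59 kcal/mol for RT, and judge each against replicate error. A fivefold ratio would be worth about 1 kcal/mol.

Fourth, I will label one end of one strand and digest the thymine, uracil and methylcytosine duplexes with DNase I, both alone and with saturating protein. I must read the free lanes first, because the substitution itself may change cutting. Differences appearing only with protein indicate an altered complex, while protection of the untouched half-site confirms occupancy.

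Then I can decide. If methylating cytosine restores binding and the footprint is normal, recognition is supported despite the uracil curves. If the uracil complex is altered, its Kd cannot isolate the native contribution. If neither pair differs, binding stays specific and the footprints agree, an important contact is unlikely. If both cytosine duplexes lose specific binding, failed rescue settles nothing, because I changed other groups too.

My legend should stay modest. Compensation is an inference from very limited evidence, and DNase I misses some rearrangements. Methyls also affect DNA shape, so even rescue would not prove physical contact.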